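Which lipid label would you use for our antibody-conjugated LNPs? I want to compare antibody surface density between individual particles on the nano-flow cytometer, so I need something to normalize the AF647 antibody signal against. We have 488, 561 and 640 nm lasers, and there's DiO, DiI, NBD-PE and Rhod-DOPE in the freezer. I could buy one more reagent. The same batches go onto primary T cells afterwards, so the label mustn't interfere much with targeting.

I'd buy an Atto 488 PEG-lipid. It sits on the surface, so AF647 divided by Atto 488 gives relative antibody density, with less FRET than DiI or Rhod-DOPE. Add about 0.2 mol% to the ethanol mix, replacing some existing PEG-lipid so targeting is little affected. Choose a DSPE anchor to limit shedding.

Premixed Rhod-DOPE tends to follow volume, probably because its negative charge draws it inside during acidic mixing, so a plain ratio makes large particles look sparsely coated. NBD-PE is too dim. If you miss your smallest particles, try DiI with compensation. It may follow area, while DiO's scaling is less certain.

Check that log label intensity against log side-scatter diameter has a slope near two, using silica sizing beads and correcting for refractive index.

Remove free antibody by size exclusion, run single-colour controls, and compare T cell transfection once with and without the label.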